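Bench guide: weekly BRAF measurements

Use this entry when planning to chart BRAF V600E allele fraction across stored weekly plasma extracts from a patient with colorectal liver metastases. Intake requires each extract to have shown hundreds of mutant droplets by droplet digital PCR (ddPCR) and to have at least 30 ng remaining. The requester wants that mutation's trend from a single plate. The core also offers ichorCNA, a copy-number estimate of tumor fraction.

Extra work is warranted when a negative mutation test or a low ichorCNA score is used to judge overall tumor burden. In RAS/BRAF-mutant colorectal liver metastases, some ddPCR-negative plasma scores over 5% by ichorCNA. Here, every extract is clearly positive and the mutation itself is the quantity requested, so ordinary ddPCR answers the question.

1. Load 10 ng into each of two wells per extract. Together they contain about 6,000 copies of the locus, ample for counting a clearly positive mutation.
2. Include the usual mutant, wild-type and no-template controls. They locate the droplet clusters and reveal false positives or contamination.
3. Apply consistent thresholds across the plate, so that differences between weeks do not come from gating.
4. Divide the Poisson-corrected mutant concentration by the sum of the mutant and wild-type concentrations. The correction accounts for droplets holding several copies.
5. Plot these fractions by date with confidence intervals, which show the counting uncertainty. Release the chart without ordering sequencing.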